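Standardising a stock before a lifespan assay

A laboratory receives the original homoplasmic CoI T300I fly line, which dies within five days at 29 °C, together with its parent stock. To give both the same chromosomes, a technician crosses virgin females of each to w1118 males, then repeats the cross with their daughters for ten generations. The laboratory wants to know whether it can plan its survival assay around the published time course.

It can. Trouble arises when T300I is remade in a different maternal lineage, because lethality requires a second mitochondrial variant, CoIII leucine 109, and most stocks carry a rescuing proline. Here, however, w1118 contributed only fathers. Every fly inherits the original mutant or parental mitochondrial genome, so the leucine has travelled with the mutation and no new donor is needed. Proceed with the usual assay: shift age-matched adults to 29 °C, count deaths daily, and compare the mutant with the backcrossed parent. Expect the mutants to die within about five days.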